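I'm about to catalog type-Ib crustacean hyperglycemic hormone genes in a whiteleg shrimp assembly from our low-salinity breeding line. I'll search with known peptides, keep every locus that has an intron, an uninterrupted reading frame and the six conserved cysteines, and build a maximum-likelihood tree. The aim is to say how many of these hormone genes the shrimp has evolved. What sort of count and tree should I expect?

All your criteria look inside the gene, and none looks at its surroundings. Such tests cannot distinguish a gene that duplicated in its own right from one that arrived many times as cargo, since both can be perfectly intact.

Here there is a known carrier, a nimavirus about 280 kb long that can be integrated in around a dozen copies and bears a type-Ib gene. I would expect some well-separated branches and one tight clade of near-identical sequences, which would tempt you to announce a recent radiation. The total could be more than twice the host's own number. That expectation rests on a single assembly, though, and your line may differ.

The tight clade may be one host-like viral gene, annotated afresh in every copy of the virus, with its intron and cysteines all in place. Before counting it, see whether its members share flanks that match the nimavirus. Map the viral consensus to your assembly, keeping matches above about 95% identity if the distribution supports that cutoff. Divide their nonoverlapping length by the consensus length, and cross-check against half the number of virus-host junctions, which may lie in telomeric repeats. Compare this estimate with the clade's size, then confirm membership locus by locus. List viral copies and ambiguous fragments apart, and assess only the remainder as alleles or paralogs.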